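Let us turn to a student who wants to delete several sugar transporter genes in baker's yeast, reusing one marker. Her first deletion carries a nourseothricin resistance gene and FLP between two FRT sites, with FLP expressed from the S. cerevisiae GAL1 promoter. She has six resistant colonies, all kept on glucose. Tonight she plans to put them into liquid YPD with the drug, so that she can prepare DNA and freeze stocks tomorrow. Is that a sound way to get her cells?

Yes, it is, and you decide by looking at what drives the recombinase. There is a similar cassette, the SAT1-flipper with the Candida albicans MAL2 promoter, that leaves S. cerevisiae growing poorly in nourseothricin broth. With that one, you would expand the clones on selective agar. The MAL2 promoter leaks in baker's yeast even on glucose, and the likely explanation, though it is untested, is that cells keep cutting out their own resistance gene.

Her construct uses GAL1, however, which glucose represses tightly, and YPD is a glucose medium. She has no reason to borrow a workaround meant for a different promoter.

So she inoculates each colony into a few millilitres of selective YPD and shakes the tubes overnight at 30 °C. She includes a tube of the untransformed parent, which should stay clear. In the morning, she freezes some of each culture in 15% glycerol, extracts DNA from the remainder, and checks both junctions by PCR. When she is ready to recycle the marker, she moves a verified clone into galactose without the drug.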